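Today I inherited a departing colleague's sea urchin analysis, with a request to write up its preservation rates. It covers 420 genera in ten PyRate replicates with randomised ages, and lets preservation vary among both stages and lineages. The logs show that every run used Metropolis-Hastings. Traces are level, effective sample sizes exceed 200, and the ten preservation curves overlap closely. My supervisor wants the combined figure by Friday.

Is there any reason not to pool these? A marine genus dataset fitted with -mG reminds me that Gamma heterogeneity can cause trouble when a dataset is so large that origination and extinction times need Gibbs sampling. Chains can then linger in different regions, each with reassuring diagnostics, and give very different preservation rates. In that case I would rerun without -mG, which brings Gibbs estimates almost exactly into line with the standard sampler.

These logs, though, say Metropolis-Hastings, so the troublesome pairing was never used. The replicates also agree with one another, which tells me more than any single level trace could. A dataset that converges under this sampler has no need to lose -mG, and removing it would throw away a sensible description of how unevenly sea urchins fossilise.

I will accept the runs, remove burn-in, combine the ten posteriors and plot stage-level preservation rates with 95% credible intervals. My methods paragraph will give the sampler, the heterogeneity model and the convergence checks. Friday looks fine.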